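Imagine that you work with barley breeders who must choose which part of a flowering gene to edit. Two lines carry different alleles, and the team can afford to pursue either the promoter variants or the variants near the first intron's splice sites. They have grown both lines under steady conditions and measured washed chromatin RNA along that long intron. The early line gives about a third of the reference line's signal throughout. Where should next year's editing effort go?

Most of us would pick the promoter, reasoning that an even drop means fewer polymerases starting. But that assumes the RNA is all nascent. Chromatin may retain excised introns, and when these are slowly eaten from the 5' end, their leftover signal can level the nascent slope. Faster splicing then gives an even drop too, and you could spend a year editing the wrong region.

So measure those positions in total RNA, and begin with the calibrated reference profile. Does it climb toward the 3' end? Then degradation is slower than elongation, and a climbing early/reference ratio suggests faster splicing. Does it fall? Then a climbing ratio suggests slower splicing.

Now fit both fractions' ratios with S(x) = F[(L − x)/v + 1/ks + fx/kd]. Initiation, F, multiplies three times: finishing the remaining intron, L − x, at speed v; awaiting processing at rate ks; and awaiting degradation at speed kd. The retained share, f, is one in total RNA and fitted for chromatin. Constrain elongation separately.

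Retention has only been inferred, so test zero retention, and altered lariat decay too. Choose the promoter if initiation explains both profiles, and favor the splice-site variants if a processing change survives those checks.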